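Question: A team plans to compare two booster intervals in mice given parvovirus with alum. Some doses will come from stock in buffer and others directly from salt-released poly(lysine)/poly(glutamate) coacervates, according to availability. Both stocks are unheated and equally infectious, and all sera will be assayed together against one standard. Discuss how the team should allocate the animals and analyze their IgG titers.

Model answer: Drift between assay runs would normally be a concern, but these sera are measured together. The weak point is treating two preparations as interchangeable when one retains a processing material. Such residues can leave one activity intact while hindering another, creating a hidden variable among supposed replicates.

Here the polypeptides permit infection but may mask epitopes or compete for alum, although neither mechanism is established. Whichever interval receives more coacervate-derived doses will probably look worse than it is. Even with balanced allocation, ignoring the source would inflate the scatter.

The team should predict lower IgG from the recovered virus, despite its infectivity and the adjuvant activity of some polycations. Ideally, every mouse should receive free virus. Otherwise, each mouse should stay on one stock throughout, with intervals randomized equally within stocks and antigen and alum doses matched. Log titers should be analyzed with stock as a factor, estimating its effect from these animals because no transferable fold reduction is known.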